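If your assay waits for an aftereffect, you will miss every case in which the aftereffect doesn't come. Take a nuclease in fission yeast, scored by how many cells it kills. Aim it near a dispensable chromosome end and it cuts beautifully, yet almost everything survives. The broken chromosome is trimmed back and gains a new end, leaving nothing to recut.

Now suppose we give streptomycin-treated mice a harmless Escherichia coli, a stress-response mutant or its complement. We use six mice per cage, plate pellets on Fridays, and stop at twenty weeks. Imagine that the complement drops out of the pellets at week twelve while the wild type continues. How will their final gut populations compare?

Notice that we are watching an aftereffect again, so we are liable to undercount. Colonization is our cut, and shedding is our dead cell. If you answered that the complement will be gone, you may have dismissed a rescue that worked.

The two populations could be much alike. A strain missing from feces for two months can remain inside at ten to a hundred times the fecal detection limit. Unlike the yeast case, this has no established explanation, and you have to measure it for your strain. Keep all the mice, negatives included, to week twenty. Plate weighed contents from the proximal small intestine, ileum, cecum and colon separately, and let those counts tell you whether colonization was restored.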